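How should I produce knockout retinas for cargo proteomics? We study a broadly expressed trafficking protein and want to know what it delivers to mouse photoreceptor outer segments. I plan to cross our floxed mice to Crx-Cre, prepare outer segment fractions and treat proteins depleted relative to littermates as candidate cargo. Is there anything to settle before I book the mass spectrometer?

Settle the driver first, because your cargo list depends on which cells lose the protein. "Crx-Cre" can mean a 12-kb transgene that also recombines in retinal pigment epithelium, or a 219-kb BAC line with no detectable recombination there. If the epithelium needs your protein, the first could give you depleted proteins that reflect damaged support cells.

The choice can change a retina considerably. Mice without HSP90α develop whorls and grow poorly when the 12-kb line removes HSP90β. Using the BAC line, they grow normally and keep their early layers, though most outer segments fail to develop. That is known for the HSP90 pair and may not carry over to your gene, but a broadly needed function makes BAC the default.

Confirm photoreceptor protein loss by staining sections, since the inner retina can mask it in a whole-retina blot. Look at structure early as well, so you know whether outer segments form and whether degeneration precedes your harvest. Breed with verified BAC-Crx-Cre, and book the instrument once those sections are checked.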